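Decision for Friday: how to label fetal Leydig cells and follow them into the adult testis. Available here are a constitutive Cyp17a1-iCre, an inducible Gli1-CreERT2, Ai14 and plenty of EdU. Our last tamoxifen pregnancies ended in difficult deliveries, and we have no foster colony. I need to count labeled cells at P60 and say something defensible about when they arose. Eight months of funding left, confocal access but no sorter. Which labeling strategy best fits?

I would use fetal EdU pulses for timing, with Cyp17a1-iCre;Ai14 to identify the steroidogenic lineage. The Cre alone cannot date anything, because adult Leydig cells switch it on too. Gli1-CreERT2 also labels progenitors of adult Leydig cells, so it would bring back your delivery problems without giving a clean fetal label.

Give about 25 mg/kg EdU intraperitoneally once daily from E12.5 to E14.5. Differentiated fetal Leydig cells rarely divide, so you are labeling their precursors, and cells that then stop dividing should stay bright. Most adult Leydig precursors will dilute the label as they expand. Give a comparison group pulses around P21 to P28 to mark that later wave.

Take some males at P0 to measure initial labeling, some at P14, and five or six from at least three litters at P60. Count EdU-positive, tdTomato-positive interstitial cells blind in systematically sampled confocal stacks, using a fixed intensity threshold, and scale to testis volume, because growth alone makes fetal cells look rarer. The click reaction can quench fluorescent proteins, so stain with anti-RFP afterward.

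You can then defend saying that these Leydig cells derive from precursors that replicated during your fetal window and divided little afterward. That does not prove they were steroidogenic before birth, since a quiet progenitor could differentiate later, and EdU-negative cells cannot be assumed to be adult-born. Staining for HSD17B3 or HSD3B6 would strengthen the case, as persisting fetal Leydig cells generally lack these adult markers.

Each cohort takes nearly three months from mating, so start now and stagger a second after checking the P0 labeling and pup health. If the cross isn't ready, use wild-type mice with CYP17A1 or HSD3B staining, which loses little. Should EdU retention prove poor, fall back on Gli1-CreERT2 with one low tamoxifen dose plus progesterone, buying timed-pregnant CD-1 fosters for cesarean rescue, and limit the claim to descent from fetal Gli1-positive cells.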